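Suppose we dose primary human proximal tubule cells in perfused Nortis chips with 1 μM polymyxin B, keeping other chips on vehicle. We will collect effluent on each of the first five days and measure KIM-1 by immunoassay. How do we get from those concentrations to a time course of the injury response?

Cells shed KIM-1 into the passing medium, so, assuming negligible loss on the way out, release rate equals effluent concentration times flow rate. At equal flows, the treated-to-vehicle concentration ratio therefore equals the ratio of release rates.

Reading that ratio as injury requires that the damage raises KIM-1. Some compounds kill tubule cells without a clear rise, so unfamiliar ones need cell counts too. Polymyxin B, however, is known to raise it at this dose in these chips over these days. Plot the daily ratio, with chips as replicates, and read it as the injury response.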